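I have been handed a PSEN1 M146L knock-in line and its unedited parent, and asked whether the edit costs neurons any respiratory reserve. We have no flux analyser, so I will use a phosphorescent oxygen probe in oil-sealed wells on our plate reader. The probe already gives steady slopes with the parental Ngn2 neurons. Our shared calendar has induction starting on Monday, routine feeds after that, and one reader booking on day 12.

The usual plan would be to feed with complete B-27 and read once, but that could make a vulnerable mutant look normal. The supplement's antioxidants probably cushion the cells as they grow, and changing the oxygen sensor does nothing about that.

My main comparison will therefore use 2% B-27 minus antioxidants for both genotypes, starting on day 5 and refreshed every third day. I also need the reader on day 20. Our cells carry only Ngn2, and they may need that long to diverge. Day 12 would be more promising if we also induced miR-9/9* and miR-124.

From matched wells I will get untreated, FCCP-treated and rotenone/antimycin A-treated rates, titrating FCCP for this format. My endpoint is (FCCP − inhibited)/(untreated − inhibited). Afterwards I will count nuclei and stain for maturity, in case the mutant simply dies or lags.

Other groups have had mixed outcomes, and I cannot assume this carries over to our isogenic pair. A pilot with sister wells in complete B-27 will test it. Any gap gets recorded as vulnerability when antioxidant support is lowered.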